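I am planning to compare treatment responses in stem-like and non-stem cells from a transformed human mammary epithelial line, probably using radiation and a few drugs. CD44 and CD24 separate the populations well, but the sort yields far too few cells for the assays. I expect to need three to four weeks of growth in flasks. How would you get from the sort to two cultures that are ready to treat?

Most people would reach for serum-free mammosphere medium, fearing that serum will make cells switch state. In adherent flasks, that choice can backfire. The CD44-high/CD24-low culture acquires epithelial CD44-low/CD24-high cells within 14 days, and the sorted non-stem culture fails to survive.

Instead, sort beyond 99.5% purity and keep both populations attached in DMEM:F12 (1:1) supplemented with 10% foetal calf serum, EGF at 10 ng/mL, insulin at 10 µg/mL and hydrocortisone at 0.5 µg/mL. Both can stay true to type for about a month, which covers your schedule. Not every laboratory sees this stability, so first compare viability, markers and appearance after two weeks in your candidate media.

Passage each population according to its own growth rate. Check CD44 and CD24 against unsorted cells weekly and on treatment day, and investigate the medium if epithelial islands emerge among the stem-like cells.

To confirm function, seed spare cells at 5,000 per well in ultralow-attachment 96-well plates, then dissociate and reseed a week later. Only the stem-like population should form proper spheres again.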